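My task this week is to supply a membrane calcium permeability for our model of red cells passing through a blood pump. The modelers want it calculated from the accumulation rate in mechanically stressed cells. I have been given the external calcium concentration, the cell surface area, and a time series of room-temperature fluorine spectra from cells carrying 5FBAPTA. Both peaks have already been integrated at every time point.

Any shortfall in accumulation will carry straight into my permeability. These cool spectra probably miss calcium-loaded chelator attached to protein, perhaps a third of the trapped calcium. That proportion is too uncertain to use as a correction, so I need new samples, washed free of external calcium, lysed, and measured fully relaxed at 37 °C. I will include the broad resonance around 7.3 ppm in both the bound and total areas, multiply their ratio by total chelator, and take the slope against time. Until then, I can offer only a probable lower bound.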